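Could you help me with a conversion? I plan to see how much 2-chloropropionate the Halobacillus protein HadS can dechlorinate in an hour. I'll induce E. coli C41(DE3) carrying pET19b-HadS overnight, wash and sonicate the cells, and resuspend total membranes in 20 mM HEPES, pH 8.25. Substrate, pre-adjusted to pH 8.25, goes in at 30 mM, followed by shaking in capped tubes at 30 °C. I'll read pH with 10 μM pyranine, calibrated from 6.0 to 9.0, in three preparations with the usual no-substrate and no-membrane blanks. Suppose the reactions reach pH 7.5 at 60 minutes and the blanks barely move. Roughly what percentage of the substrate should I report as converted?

Let's put the reaction up first: 2-chloropropionate plus water gives lactate, chloride and one proton. Both organic acids are essentially fully ionised over this range, so we get one proton per substrate molecule converted, and we count those protons through the buffer.

We take the pKa of HEPES as about 7.45 at 30 °C. At pH 8.25, about 86% is in the base form, and at pH 7.5, about 53% is. The difference is a third of 20 mM, or roughly 6.7 mM of protons. Pyranine at 10 µM takes up a negligible share, and both readings lie within its useful range.

Now we ask whether something else in the membranes could make that acid. It would have to supply several millimolar, and only when substrate is present, since the no-substrate blank barely moves. Washed cells broken into a membrane fraction have little fuel left, and E. coli membranes are not expected to turn over 2-chloropropionate on that scale. They might oxidise some product lactate to pyruvate, but that releases no net protons. The no-membrane blank covers spontaneous hydrolysis, and together the blanks exclude appreciable carbon dioxide uptake. Empty-vector membranes would formally assign the activity to HadS, but are unlikely to change our number.

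We should also consider buffering by the membranes, which would hide some protons. At a few milligrams of protein per millilitre, that is roughly a few tenths of a millimolar over this interval, worth about one percentage point. Only a very dense suspension would shift the answer much.

So we divide 6.7 mM by 30 mM and report roughly 22% converted in an hour, sensibly quoted as 20–25% and described as estimated from proton release. That assumes 20 mM is the final HEPES concentration. If the substrate is racemic and HadS accepts only one enantiomer, it corresponds to about 45% of the usable substrate.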